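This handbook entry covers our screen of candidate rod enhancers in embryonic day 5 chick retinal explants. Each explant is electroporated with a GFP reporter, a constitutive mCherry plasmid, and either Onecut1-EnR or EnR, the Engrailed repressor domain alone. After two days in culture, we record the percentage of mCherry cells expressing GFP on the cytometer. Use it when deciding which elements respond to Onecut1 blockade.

1. Run a bipolar-cell enhancer with countable signal, in the same backbone, under both effectors. The fusion can elevate unrelated enhancers, which the enhancerless vector may not reveal.
2. Divide each reporter's mean Onecut1-EnR percentage by its EnR mean, so that responses are comparable.
3. Accept significant increases only when they clearly exceed the bipolar fold change in two independent experiments, because background alone can be significant.
4. Remeasure that background each time. Two- to fourfold is typical of the little evidence available, but is no fixed cutoff.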